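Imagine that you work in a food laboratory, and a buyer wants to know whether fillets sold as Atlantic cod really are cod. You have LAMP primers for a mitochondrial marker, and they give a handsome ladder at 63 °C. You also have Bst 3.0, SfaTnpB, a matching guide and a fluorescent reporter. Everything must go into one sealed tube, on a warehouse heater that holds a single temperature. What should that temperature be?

Search downward from the nuclease's heat limit, and expect to finish near 48 °C. I know you were taught to scan LAMP between 50 and 65 °C. But the light here comes from the nuclease, and each activated molecule cuts reporter after reporter. An amount of product invisible on a gel can light the tube, provided the nuclease is working. SfaTnpB still works by itself at 55 °C, yet the full mixture can be dark there. We don't know whether heat or excess amplicon is responsible.

So, first, run the whole mixture at 42, 44, 46, 48, 50, 52 and 54 °C. Use about 1,000 copies of cod target, with a no-template partner at every setting. The bottom two settings are untested territory, included to bracket the answer.

Second, compare each tube's reporter signal with its partner's. Gels and intercalating dyes reward amplification, and they will lead you back into the heat.

Third, ask whether the ingredients interfere. Offer the nuclease equal portions of heat-inactivated amplicon in four tubes, adding primers, polymerase, both or neither.

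Fourth, reduce whatever inhibits. A reasonable starting recipe has a third of the original primers and about 30% less polymerase and other LAMP reagents, with nuclease held at 250 nM, guide at 750 nM and reporter at 250 nM.

Fifth, take that recipe through the cooler settings again, diluting template to a few copies per microlitre. Fix the time at, say, 40 minutes. The winner repeatedly detects the lowest input while its blanks stay dark. Brightness settles ties, and a winner at either end means you must widen the search.

Finally, primers can be less selective in cooler reactions, so test real cod, haddock and pollock extracts alongside qPCR. My numbers rest on one enzyme pair and few targets, which is why you measure the optimum for your own fish assay.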